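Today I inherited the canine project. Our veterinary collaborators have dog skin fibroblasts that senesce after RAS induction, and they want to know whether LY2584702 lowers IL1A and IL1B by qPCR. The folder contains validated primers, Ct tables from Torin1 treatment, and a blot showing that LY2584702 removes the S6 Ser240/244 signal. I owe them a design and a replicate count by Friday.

I am tempted to take the effect from the Torin1 tables, since both drugs suppress phospho-S6. But in RAS-senescent human fibroblasts, LY2584702 does that while lowering IL1A and IL1B only slightly, and knocking down either S6K lowers cytokines while hardly touching the signal. The blot tells me only that the compound is active. The inhibitor spares 4EBP1 phosphorylation and leaves S6K protein in place, though neither is an established explanation.

My biggest decision is therefore the expected effect. With no transcript data for this drug, I will assume a 20% reduction and warn everyone that we may see none. That is my judgment, and the evidence behind it is one compound in one human model, so dog cells need their own pilot.

I convert the reduction to cycles with δ = −log2(1 − r), which gives 0.32. Next I will divide each independent pilot induction between vehicle and drug and calculate s, the standard deviation of the paired ΔCt differences.

For 80% power at two-sided α = 0.025 for each gene, I need about 9.5(s/δ)² + 3 pairs. Should s turn out to be 0.4, that is 18 pairs, whereas expecting a halving would have led me to five. If they cannot split inductions, I will use 19(σ/δ)² + 2 per group, with σ the within-group standard deviation. If the count is beyond us, our aim becomes excluding a large effect with a confidence interval.

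I will start with 2 µM LY2584702, and use 25 nM Torin1 and combined S6K1/2 knockdown as positive controls, refreshing the drugs every two days. I also need to confirm that the S6K inhibitor lowers phospho-S6, leaves phospho-4EBP1 alone and maintains growth arrest. If those checks pass and the controls lower the transcripts, I can believe a weak response. I still could not tell our collaborators that S6K is dispensable.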